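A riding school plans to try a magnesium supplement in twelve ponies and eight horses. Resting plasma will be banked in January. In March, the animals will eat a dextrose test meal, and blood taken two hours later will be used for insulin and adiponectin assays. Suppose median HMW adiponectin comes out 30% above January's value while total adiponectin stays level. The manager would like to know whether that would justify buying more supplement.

Question 1. What would the increase say about magnesium?

It would not establish a benefit. Across horses and ponies, median HMW adiponectin rises by roughly 20–50% in the first two hours of an in-feed glucose test, without a detectable change in total adiponectin. The supposed pattern could therefore appear with no supplement at all. These samples cannot separate treatment from timing.

Question 2. Could the March values be converted to resting values by subtracting a typical percentage?

They could not. Animals differ in how much they change, and about a third show no increase. A single deduction would push some too low and leave others too high.

Question 3. What should the school's vet do?

The vet should obtain March plasma collected under January's resting conditions. Ideally, both draws follow three hours without hay or concentrates, with the March draw made before the dextrose is offered. If that chance is missed, the vet should assay any stored pre-meal plasma or return to sample at rest. The purchase should wait for the comparison of resting values.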